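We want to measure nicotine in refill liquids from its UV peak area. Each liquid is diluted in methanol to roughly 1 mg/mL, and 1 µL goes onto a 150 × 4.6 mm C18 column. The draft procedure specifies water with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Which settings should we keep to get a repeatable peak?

Begin with what produces retention. Acid protonates nicotine, which then barely sticks to C18. Hexafluorophosphate, a chaotropic anion, makes it stay, so the band's speed depends on the anion around it.

Next, consider the injection. Against a void volume near 1.5 mL, 1 µL is only 0.07%, which ordinary rules call harmless. Locally, however, it brings strong solvent, no hexafluorophosphate and (1 g/L)/(162 g/mol) ≈ 6 mM of a base that accepts two protons. That rivals the eluent's 5 mM salt, so parts of the band could travel differently. This explanation is unproven, but such injections can give misshapen peaks that vary from run to run.

Three remedies follow. First, enlarge the anion supply to 20 mM in the aqueous component. Second, remove the mismatch by diluting the liquids in mobile phase. Third, if salt and solvent are both fixed, shrink the plug to 0.5 µL.

The arithmetic does not predict a safe minimum salt level. Confirm your choice by overlaying about six injections of the most concentrated sample and checking that their outlines match.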